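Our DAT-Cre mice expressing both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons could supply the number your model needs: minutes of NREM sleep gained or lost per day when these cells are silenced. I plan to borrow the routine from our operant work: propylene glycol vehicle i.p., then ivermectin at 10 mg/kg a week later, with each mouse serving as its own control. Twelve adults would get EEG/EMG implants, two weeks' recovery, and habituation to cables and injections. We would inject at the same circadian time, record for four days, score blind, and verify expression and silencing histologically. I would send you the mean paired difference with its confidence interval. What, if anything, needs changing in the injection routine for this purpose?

The required quantity is the change in daily NREM sleep caused by silencing dopamine neurons. The proposed difference contains that change plus anything else that distinguishes the ivermectin session from the vehicle session.

Recovery, habituation and matched injection times address surgery, handling and circadian phase. Propylene glycol is present in both sessions, so its effect should largely subtract out. The fixed order could admit some drift, but ivermectin is lipophilic and its effects last for days. Giving it first could contaminate a vehicle recording a week later, so vehicle first is reasonable.

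The next step is to consider where the injected drug acts. It must enter the brain to open GluCl, and there it can also modulate native GABA-A, glycine and other receptors. P-glycoprotein limits brain exposure but cannot be excluding the drug entirely if silencing works. At 10 mg/kg, about fifty times a conventional antiparasitic dose, a direct effect on sleep or an indirect one through malaise cannot be dismissed. Successful operant work would not exclude either, since a mouse can perform normally when motivated and still sleep more when undisturbed.

Even a small effect would matter. Against roughly 600 minutes of daily NREM sleep, a 5% shift is 30 minutes, all of which would be attributed to silencing. Pairing cannot remove this, because every mouse receives drug exposure and silencing together. Histology can support silencing without showing that it caused the sleep change, and the confidence interval could simply be tight around a biased value.

Separating the two requires measuring ivermectin's effect in animals without the channel. Running these in the same order also accounts for drift between weeks.

The routine should therefore be kept, but also given to a comparable group of GluCl-negative littermates, implanted and recorded concurrently. The model should receive the ivermectin-minus-vehicle difference in GluCl mice minus the same difference in those littermates, with its confidence interval, for each recording day.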